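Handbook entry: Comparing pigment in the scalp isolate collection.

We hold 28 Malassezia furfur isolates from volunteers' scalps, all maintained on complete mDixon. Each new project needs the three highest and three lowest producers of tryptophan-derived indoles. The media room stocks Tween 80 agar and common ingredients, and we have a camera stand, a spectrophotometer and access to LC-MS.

1. Make mDixon without peptone, using 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. The stocked Tween 80 agar can disguise good producers at screening doses, since carbon and inorganic sulfur matter alongside nitrogen, and strains respond differently.
2. Plate at 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan, with uninoculated blanks to account for background colour.
3. Incubate at 30 °C and photograph on days 4 and 8. Rank colonies and surrounding agar before saturation conceals differences.
4. Retest pale isolates for ten days, because neither base is proven best. Use 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar per litre, plus tryptophan.
5. Follow finalists in broth for a week. Divide blank-corrected supernatant OD400 by culture OD600 to allow for growth.
6. Confirm by LC-MS with and without tryptophan, because pale cultures can still contain indoles.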